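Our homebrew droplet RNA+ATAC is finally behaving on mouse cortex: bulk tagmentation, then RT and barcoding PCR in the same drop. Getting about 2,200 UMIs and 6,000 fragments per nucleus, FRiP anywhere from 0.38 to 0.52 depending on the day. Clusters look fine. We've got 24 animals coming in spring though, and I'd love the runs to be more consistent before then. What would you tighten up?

I'd tighten the nuclei prep and the ratio of nuclei to Tn5 first. Your yields are respectable, so leave the droplet chemistry alone for now.

The likeliest source of the swing is variable lysis and debris, since damaged nuclei and free chromatin tagment indiscriminately. Fix the tissue mass, buffer volume, dounce strokes and time in detergent, and keep everything cold with about 1 U/µl RNase inhibitor. If myelin carries over, give every sample the same iodixanol cleanup. Then count stained nuclei in duplicate and tagment a fixed number in a fixed volume, stopping on a timer. Reserve enough of one loaded Tn5 batch and one bead lot for the whole study.

Before changing anything, reanalyze your best and worst runs at equal depth, with one peak set and the same cell filters. Compare within a cell type, because a shift in the neuron to glia ratio can move FRiP by itself. If the gap persists, more fragments in empty droplets point to damage or poor washing, while shifted fragment sizes point to Tn5 dose. Confirm the locked protocol on three separate days using aliquots of one pulverized frozen cortex pool. I'd be happy with FRiP within about 0.05. If it still wanders, try half, normal and double Tn5 and choose a dose where quality changes least. Failing that, magnesium in the RT mix may be reactivating leftover Tn5, with free adapters adding background. Split one prep and compare FRiP and UMIs with and without 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter, both final in the drop.

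For the 24 animals, balance groups and sexes across days and include that reference tissue in each batch. That keeps any remaining variation from looking like biology.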